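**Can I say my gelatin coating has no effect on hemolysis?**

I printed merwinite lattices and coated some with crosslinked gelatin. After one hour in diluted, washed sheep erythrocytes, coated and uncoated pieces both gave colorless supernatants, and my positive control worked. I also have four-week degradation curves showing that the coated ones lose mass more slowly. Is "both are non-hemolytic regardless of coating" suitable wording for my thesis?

**Best answer**

Not yet. Your data support "no hemolysis was detected at one hour." Your own curves show that the lattices keep reacting, and such materials can pass a quick assay yet differ sharply after a day. Mass loss won't tell you which is gentler, either, since slower degradation need not mean less lysis.

Rerun the assay with one set of triplicates for 1 hour and another for 24 hours, all at 37 °C with the same mass, volume and buffer. Crucially, incubate saline controls, water-lysed controls and lattice-only blanks with each set. Red cells weaken overnight even without a scaffold.

Spin out the cells, then spin again to remove grit. Subtract the 700 nm absorbance from the 541 nm absorbance and take off the blank. Within each set, your percentage is 100 × (lattice − saline)/(water − saline).

Put both times in the thesis and base the coating claim on 24 hours. Record pH too, as alkalinity is a plausible but unconfirmed cause. The evidence behind this advice is narrow, and your merwinite may be fine, but one overnight run will check that.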